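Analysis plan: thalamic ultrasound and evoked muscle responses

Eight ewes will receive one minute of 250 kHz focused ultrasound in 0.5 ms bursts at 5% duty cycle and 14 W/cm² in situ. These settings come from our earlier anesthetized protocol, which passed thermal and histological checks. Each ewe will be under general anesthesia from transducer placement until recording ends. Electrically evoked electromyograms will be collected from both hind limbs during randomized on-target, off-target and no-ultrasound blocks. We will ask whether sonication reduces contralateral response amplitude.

All ewes will be analyzed at the common planned intensity. Settings carried over from anesthesia need individual adjustment when animals are awake, because they may shake their heads or move suddenly at doses that leave tissue unharmed. These ewes are anesthetized for every sonication, so that reason for lowering the dose is absent. We will keep 14 W/cm² for both on-target and off-target blocks. We will express rectified response amplitude as percentage change from baseline, compare conditions within each ewe, and look for a reversible contralateral decrease confined to on-target blocks.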